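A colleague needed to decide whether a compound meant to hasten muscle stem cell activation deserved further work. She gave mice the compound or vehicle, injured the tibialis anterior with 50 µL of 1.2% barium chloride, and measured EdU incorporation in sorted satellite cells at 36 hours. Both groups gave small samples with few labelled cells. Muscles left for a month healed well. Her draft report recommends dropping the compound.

The detail that stands out is a 50 µL injection paired with a 36-hour readout. That much barium chloride destroys most satellite cells and holds back division in the rest. Both groups may therefore have been sampled before many cells could incorporate EdU, leaving little chance to detect a benefit. Good healing offers no reassurance, because proliferation catches up by about day four.

She should postpone the decision and repeat with 10 µL of 1.2% solution in both arms. This still removes roughly half the cells and is not a proven optimum, so a pilot at 18 and 48 hours, with uninjured controls, should come first.

For each arm, she should calculate survival as injured yield divided by uninjured yield, then check Pax7 counts and injury coverage at several levels. Dividing the cells her assay needs by a low-end pilot yield gives the muscles required per sample.

The revised report should show labelled and total cell numbers as well as percentages. The compound may still fail, but the present experiment cannot settle that.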